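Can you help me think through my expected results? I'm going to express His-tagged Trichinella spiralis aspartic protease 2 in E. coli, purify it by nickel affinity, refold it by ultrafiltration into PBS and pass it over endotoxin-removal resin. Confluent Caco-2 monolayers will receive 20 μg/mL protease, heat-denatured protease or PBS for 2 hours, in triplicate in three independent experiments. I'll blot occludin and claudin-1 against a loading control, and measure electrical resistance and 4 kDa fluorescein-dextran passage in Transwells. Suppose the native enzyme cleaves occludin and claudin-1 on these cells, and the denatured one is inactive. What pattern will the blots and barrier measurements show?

I first want to check whether dying cells could produce the same pattern as cleavage, since a damaged monolayer loses junction proteins and leaks, and a heat-sensitive toxic effect would also vanish in the denatured control. For a protein of roughly 45 kDa, 20 μg/mL is about 0.4 μM. Confluent Caco-2 cells are robust, and two hours is short for apoptosis to remove much of the sheet. Explaining a clear loss on normalised blots would take rapid, extensive injury, and nothing here suggests a membrane-lytic activity. Residual endotoxin is also an unlikely cause, since it has been depleted, these cells respond weakly to it, and the heated preparation would retain it. Buffer carryover would likewise affect both protein groups. An LDH release measurement would document viability, but I wouldn't expect killing to drive the result.

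I also wonder about activity, because aspartic proteases generally prefer acid and refolding can be incomplete. That could limit the size of the effect, but you are supposing that the enzyme does cleave these proteins on these cells, so it doesn't alter the direction.

I therefore expect weaker full-length bands for occludin, at about 60–65 kDa, and claudin-1, at about 22 kDa, after native protease, with an unchanged loading control. Smaller fragments may appear if they persist and retain the antibody's epitope, so their absence wouldn't exclude cleavage. Loss will probably be partial, because intracellular pools are protected from the enzyme. Electrical resistance should fall and 4 kDa dextran passage should rise, with the resistance change probably detectable first because dextran needs time to accumulate. Denatured protease should resemble PBS on both the blots and the barrier measurements.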